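Glance at an X-ray scattering curve with no peak at 4.8 ångströms, and you might announce that your peptide has no β-sheets. You could be wrong. Some sheet-containing fibrils lack that peak, possibly because their strands pack at a slant, and infrared spectroscopy still finds the sheets. A structure can exist without its best-known signature.

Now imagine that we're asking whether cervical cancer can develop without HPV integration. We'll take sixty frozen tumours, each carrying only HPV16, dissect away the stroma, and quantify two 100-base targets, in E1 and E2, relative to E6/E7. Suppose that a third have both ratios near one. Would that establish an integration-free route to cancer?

Again we'd be arguing from a missing signature, and that fails whenever some versions of the thing never produce it. The physics is unrelated, but the inference is the same. Integration is our sheet, and a lowered ratio is our peak. Open the virus between our targets, or in L2, and both amplify happily. We'd overcount episomal tumours, and perhaps build a theory on them.

Remember that PCR notices a break only within the stretch it copies. So lay five amplicons, each 1–2 kb, from E1 right through L1. Normalise each to a similarly sized E6/E7 product and read the lowest, because averaging dilutes a single break. Even then, abundant episomes or full-length tandem integrants can fool you, so sequence for junctions in the remaining negatives before claiming that route.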